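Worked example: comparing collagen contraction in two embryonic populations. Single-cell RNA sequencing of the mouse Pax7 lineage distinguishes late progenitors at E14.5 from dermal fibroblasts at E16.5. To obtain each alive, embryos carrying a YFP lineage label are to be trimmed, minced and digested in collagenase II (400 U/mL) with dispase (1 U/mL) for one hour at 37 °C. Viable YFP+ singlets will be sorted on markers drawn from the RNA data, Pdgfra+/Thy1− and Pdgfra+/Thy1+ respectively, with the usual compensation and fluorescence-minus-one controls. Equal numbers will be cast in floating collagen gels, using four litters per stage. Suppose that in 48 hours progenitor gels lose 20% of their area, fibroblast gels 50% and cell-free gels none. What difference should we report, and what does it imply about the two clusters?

A floating gel shrinks as cells grip and compact the collagen, so its area reflects both how many cells are working and how much each does. Your cell-free gels exclude spontaneous shrinkage. If the populations were equally active per cell, their gels should match unless survival or growth differed. That would probably take a roughly twofold or greater excess of fibroblasts, which is unlikely from equal viable inputs over 48 hours, since floating collagen restrains proliferation. An endpoint live-cell count would confirm this.

I also considered whether gates drawn from RNA will recover the intended cells, since an undetected Thy1 transcript need not mean absent protein, and digestion can trim surface epitopes. However, Pdgfra and Thy1 are well-established mesenchymal surface markers, routinely sorted after comparable digests, and the lineage label and stage narrow the candidates further. Modest mixing of the two populations would shrink the difference. Creating it would require a gate dominated by some other cell type, and nothing here suggests that. A few cluster transcripts measured in sorted aliquots would document identity.

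Report that fibroblast gels lost 30 percentage points more of their starting area, 50% against 20%, or 2.5 times the area loss, with an interval calculated across litters. The E16.5 dermal fibroblast population compacts collagen more effectively than the E14.5 late progenitor population, supporting a functional distinction between the clusters. Developmental age is part of that comparison, and the ratio describes gel compaction, so it should not be quoted as force per cell.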